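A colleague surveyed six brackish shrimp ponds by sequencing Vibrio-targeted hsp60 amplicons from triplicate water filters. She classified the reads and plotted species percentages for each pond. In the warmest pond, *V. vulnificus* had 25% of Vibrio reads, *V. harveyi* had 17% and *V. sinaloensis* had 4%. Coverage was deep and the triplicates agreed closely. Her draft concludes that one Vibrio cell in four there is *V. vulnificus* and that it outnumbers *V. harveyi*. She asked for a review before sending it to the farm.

One in four is probably too high, and the ranking may be backwards. This assay tends to inflate *V. vulnificus* and *V. cholerae*, roughly doubling their shares at this level, while *V. harveyi* and especially *V. sinaloensis* tend to be undercounted. The two inflated species carry hsp60 on both chromosomes. That may contribute, but so may primer affinity, so halving their reads is not a calibration. Deep, matching triplicates offer no reassurance because they all share the bias.

I recommend the following revision.

1. Assemble genome-derived hsp60 references, trimmed to the amplicon, with both copies included and labeled.
2. Discard off-target reads, which may be the majority. Start by requiring 90% identity to a Vibrio reference, since looser cutoffs can admit *Photobacterium*.
3. Reclassify the reads and add the two copies together within each species.
4. Prepare even and uneven mixtures of counted cells of the main pond species. Treat them exactly like the samples, including extraction.
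5. Use the even mixture to obtain each efficiency, e = read share / cell share.
6. Convert pond read shares r to cell shares with p_i = (r_i/e_i) / Σ(r_j/e_j). For uncalibrated species, try a range of efficiencies and give the resulting interval.
7. Confirm that this recovers the uneven mixtures, and judge uncertainty from the errors that remain.
8. Measure total Vibrio by qPCR, since ponds with few vibrios will give few usable reads.

If the report must go out first, it should say, "*V. vulnificus* made up 25% of Vibrio reads, probably about twice its share of cells, although we have not calibrated this assay." That expectation has limited support and is unverified in field samples. Her primers, strains, cycling conditions or accompanying species could alter or reverse it, which is why her own mixtures matter most.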